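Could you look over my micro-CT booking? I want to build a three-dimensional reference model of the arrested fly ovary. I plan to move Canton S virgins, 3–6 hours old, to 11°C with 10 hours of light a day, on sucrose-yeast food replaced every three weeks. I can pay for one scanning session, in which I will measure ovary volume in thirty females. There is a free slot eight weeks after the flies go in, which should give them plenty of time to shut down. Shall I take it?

Ask for a slot at three weeks. Deep arrest in Canton S wears off even while the flies stay cold. Around half carry yolk in the first two weeks, under a tenth at week three, around half at weeks six to nine, and some 70% at week twelve. Your eight-week model would average arrested ovaries with yolky ones.

Spread one eclosion cohort at random over at least four vials of about ten flies for scanning, and four more for dissection on the same day. Score the dissected ovaries blind, noting stages and calling a female positive if any oocyte has reached stage 8. This tells you how arrested the scanned batch is.

If you add another background later, first dissect it at 1, 2, 3, 6, 9 and 12 weeks. In w1118, yolk just gets more common, while dilp5 and dilp2-3 mutants in that background stay more arrested.

For Canton S, it is unclear whether weeks four and five are as good, so book day 21, or delay the cohort until three weeks before the free slot.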